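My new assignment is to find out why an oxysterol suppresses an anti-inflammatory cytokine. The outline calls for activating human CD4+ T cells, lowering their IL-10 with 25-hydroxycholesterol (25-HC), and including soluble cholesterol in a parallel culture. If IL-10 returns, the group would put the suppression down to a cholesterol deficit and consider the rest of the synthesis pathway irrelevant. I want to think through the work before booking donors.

What stands out is that the inhibitor and the supplement are both sterols acting on one regulator, SREBP-2. Each normally inhibits it, so I would have guessed that together they keep it off. Yet in human CD4+ T cells activated through CD3 and CD46, cholesterol supplied as SyntheChol with 25-HC restores SREBP-2 target transcripts at 36 hours, along with IL-10. Our argument needs the block to stay in place, so I have to measure it in the rescued culture.

First, I will coat plates with 2 µg/ml anti-CD3 and 5 µg/ml anti-CD46, and use RPMI with 10% FBS and 50 U/ml IL-2. Every donor gets vehicle, 2 µM 25-HC, SyntheChol, and both added together.

Second, at 36 hours I will save the medium for IL-10 and extract RNA from the same wells. I will run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 against 18S and express each relative to that donor's vehicle.

Third, I will compare the combination with 25-HC alone. Continued repression with restored IL-10 would point to bypass, but under these conditions I expect recovery. That leaves the suppression of IL-10 by 25-HC intact. Cholesterol supply may even contribute, since transcripts don't tell me flux or what brought the cytokine back.

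Fourth, recovery means testing the carrier without cholesterol against 25-HC, and asking whether cholesterol rescues a different block. I will use 5 µM atorvastatin alone, with cholesterol, and with 250 µM mevalonate. The statin lowers IL-10 in these cells and mevalonate prevents that, showing a pathway requirement without identifying the product.

Finally, the side branches need their own tests, using prenyltransferase inhibitors and farnesyl or geranylgeranyl pyrophosphate add-backs.

I will book enough cells for the four-condition experiment with RNA plus the carrier and statin arms, and keep the upstream intermediates in the project.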